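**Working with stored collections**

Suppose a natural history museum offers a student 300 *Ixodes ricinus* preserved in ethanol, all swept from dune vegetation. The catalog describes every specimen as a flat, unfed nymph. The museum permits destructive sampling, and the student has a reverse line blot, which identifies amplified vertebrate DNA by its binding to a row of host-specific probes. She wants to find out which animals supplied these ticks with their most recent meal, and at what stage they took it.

The natural first move is to read the host from the blot and assign it to the stage before the one collected. For this collection, that is correct.

The same move is unsafe for host-seeking adults. When *I. ricinus* is reared in the laboratory and fed through membranes, the larval host is detectable in some adults, occasionally as the only host. Because laboratories differ in what they find, anyone assigning stages from adults should first test ticks with a known, different blood source at each stage.

Here the catalog settles the matter. An unfed nymph has passed through just one feeding stage, so its first meal and its most recent meal both belong to the larva. Storage can reduce the amount of usable DNA, but it cannot add an earlier feeding stage. The student can work in the normal way.

1. Give each specimen its own tube, and copy its catalog number, site and date.
2. Clean its surface, let the ethanol evaporate, and crush it with a fresh pestle.
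3. Extract the DNA, including the customary blanks in each batch.
4. Amplify the vertebrate marker with a biotin-labeled primer, alongside known host DNA and a no-template control.
5. Denature the products, hybridize them to the probe membrane, wash it and develop the signal.
6. Accept results from runs whose controls behave properly. Identify each host only as finely as the probes allow, so that a general bird signal is recorded simply as bird.
7. Mark empty lanes as unidentified, and express each host's count as a fraction of the identified ticks. Give the total tested as well.

She should then enter each identified animal as the host on which that tick fed as a larva.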